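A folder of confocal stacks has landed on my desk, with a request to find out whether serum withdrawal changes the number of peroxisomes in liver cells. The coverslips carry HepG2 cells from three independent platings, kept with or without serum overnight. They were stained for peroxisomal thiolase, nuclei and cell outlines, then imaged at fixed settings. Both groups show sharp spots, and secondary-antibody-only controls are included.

Thiolase marks peroxisomes only when the receptor PEX7 carries it inside by its PTS2 signal. In IHH hepatocytes, which lack PEX7, it spreads through the cytosol, and I would need catalase or a PTS1 reporter to see the organelles. These are HepG2 cells, where that import route works, as the sharp spots bear out. I can count them in the normal way.

I will hide the treatment labels, outline whole cells and exclude any cut by the image edge. After subtracting background, I will set one detection threshold with help from the secondary-only controls and apply it throughout. I will detect spots in three dimensions so that none is counted again in the next slice, split touching objects, and inspect a few overlays by eye.

For each plating and condition, I will average spots per cell and spots per unit cell volume, since starved cells may shrink. My report will give the three paired differences and their mean with a confidence interval, interpreted as the change in peroxisome abundance.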